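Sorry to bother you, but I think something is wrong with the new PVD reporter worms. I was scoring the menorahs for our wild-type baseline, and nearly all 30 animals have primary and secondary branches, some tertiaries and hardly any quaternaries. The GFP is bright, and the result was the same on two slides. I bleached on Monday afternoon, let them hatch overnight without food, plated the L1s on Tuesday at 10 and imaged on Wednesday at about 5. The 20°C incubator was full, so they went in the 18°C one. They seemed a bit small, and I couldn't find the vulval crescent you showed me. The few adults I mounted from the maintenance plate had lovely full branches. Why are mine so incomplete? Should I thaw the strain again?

Your worms are almost certainly just too young, so there's no need to thaw. They had about 31 hours on food at 18°C, which puts them around early L3, as starved L1s only start developing once fed. PVD adds its quaternary branches mainly during L4. The small size, missing crescent and fully branched adults all fit.

Next time, allow roughly 44 to 48 hours after plating at 20°C for late L4, or about 54 to 58 hours at 18°C. Plating on Tuesday at 10 would then mean imaging on Thursday, late morning at 20°C or early evening at 18°C. Treat those times as a guide, and pick animals by the crescent, then confirm the vulval stage under DIC. If you still have the plate and it has food, image some siblings once they reach late L4 or adulthood, which should settle it.

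For the baseline, choose one stage and temperature and keep them for every genotype, because branch counts change quickly during L4. Mutants often grow more slowly, so match them by anatomy. An easy alternative is to pick L4s from a well-fed plate and score them 24 hours later as day-one adults.

Keep these 30 out of the baseline, but save the images as a record of the earlier stage. And it's no bother at all.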